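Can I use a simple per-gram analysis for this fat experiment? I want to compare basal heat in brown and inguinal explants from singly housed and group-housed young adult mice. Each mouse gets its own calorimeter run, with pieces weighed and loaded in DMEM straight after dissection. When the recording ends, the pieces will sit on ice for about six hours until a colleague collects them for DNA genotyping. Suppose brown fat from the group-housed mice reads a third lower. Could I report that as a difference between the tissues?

Subtract the medium-only blank from each trace, divide by the mass of the piece, and compare those absolute values between housing groups within each depot. That standard analysis is right for your design.

Ice becomes a problem when fat waits on it before its heat is measured, as often happens in a long harvest. Six hours of such storage depresses basal output in mouse brown and inguinal explants. Brown fat gives up about half even in BIOPS buffer, while remaining very responsive to isoproterenol.

In your schedule, the ice comes after the recording. The calorimeter sees freshly dissected tissue, and the masses and traces are already saved by the time anything is chilled. Whatever the cold then does to cells or mitochondria cannot change those numbers, and the pieces will be fine for genotyping.

Use the signal recorded after your normal equilibration and stabilization, average the replicate pieces, and treat each cage as the independent unit. Keep the workflow as written, and report a lower reading in group-housed mice as lower basal heat per gram, with its confidence interval.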